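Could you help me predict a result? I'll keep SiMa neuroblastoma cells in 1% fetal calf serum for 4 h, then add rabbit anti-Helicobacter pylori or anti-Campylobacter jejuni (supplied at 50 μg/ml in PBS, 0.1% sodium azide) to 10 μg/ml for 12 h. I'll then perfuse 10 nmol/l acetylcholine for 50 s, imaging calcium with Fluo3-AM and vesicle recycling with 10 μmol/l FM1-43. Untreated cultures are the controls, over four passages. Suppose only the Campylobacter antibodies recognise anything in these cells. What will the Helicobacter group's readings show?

The Helicobacter group will probably show weaker acetylcholine-evoked calcium rises and less FM1-43 uptake than untreated cultures, even though its antibodies bind nothing.

Your fivefold dilution leaves 0.02% sodium azide, about 3 mM, on the cells for 12 hours. That substantially inhibits cytochrome c oxidase, and both calcium handling and vesicle recycling need ATP. Glycolysis may partly compensate, so the size of the drop is uncertain, and resting calcium may rise. The Campylobacter group gets the same dose, but your controls get none, so toxicity could pass for an antibody effect.

Desalt both antibodies to remove the azide, include matched vehicle and nonimmune rabbit IgG controls, and check viability. The Helicobacter readings should then match the controls.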